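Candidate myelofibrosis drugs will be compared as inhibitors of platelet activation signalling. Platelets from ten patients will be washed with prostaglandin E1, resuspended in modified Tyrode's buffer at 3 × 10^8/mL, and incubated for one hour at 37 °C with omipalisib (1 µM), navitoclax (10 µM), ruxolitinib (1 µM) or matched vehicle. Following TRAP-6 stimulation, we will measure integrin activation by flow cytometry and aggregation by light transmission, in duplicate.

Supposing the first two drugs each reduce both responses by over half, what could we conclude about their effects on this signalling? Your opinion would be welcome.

If I imagine this ending in a wrong conclusion despite healthy vehicle controls, I arrive at the hour of incubation. The vehicle shows that platelets survive washing and warming, but it cannot show that they survive each drug. Both readouts need a living platelet, so both would fall if a compound killed the cells.

Could omipalisib do that? Blocking PI3K and mTOR can promote apoptosis in nucleated cells, but it would have to disable around half the platelets within an hour, and their short-term survival depends little on that pathway. PI3K does help sustain integrin activation downstream of PAR1, the TRAP-6 receptor, so direct inhibition is much the likelier explanation.

Navitoclax is another matter. It inhibits BCL-xL, the protein platelets rely on to restrain BAK and BAX, which is why it causes thrombocytopenia. At 10 µM, with no plasma to bind the drug, an hour at 37 °C should drive extensive apoptosis, even allowing for some albumin in the buffer. Mitochondrial failure, caspase activation and phosphatidylserine exposure leave platelets poorly able to activate their integrins or aggregate. That could easily account for the whole reduction, and the platelets may still fall within the usual flow gate. Prostaglandin E1 from the wash is unlikely to protect them.

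So I would conclude that omipalisib probably inhibits PI3K-dependent activation signalling, but that the navitoclax result most likely reflects apoptosis and cannot establish a specific signalling block. The two should not be ranked as comparable inhibitors. I would measure annexin V binding, mitochondrial potential and caspase-3 cleavage in every arm after incubation, before adding TRAP-6, and check that omipalisib reduces stimulated AKT phosphorylation. For navitoclax, I would add shorter exposures, lower doses and a caspase inhibitor such as Q-VD-OPh, remembering that this will not prevent mitochondrial damage. Only inhibition in platelets with intact mitochondria and inactive caspases would support a separate effect on signalling.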